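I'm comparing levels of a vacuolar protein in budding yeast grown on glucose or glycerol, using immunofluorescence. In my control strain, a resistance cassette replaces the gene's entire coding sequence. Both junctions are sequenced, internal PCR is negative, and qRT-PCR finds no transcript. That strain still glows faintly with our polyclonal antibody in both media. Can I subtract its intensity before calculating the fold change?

Yes, subtract it. Faint staining deserves suspicion when an edit only disrupts the start codon or the frame just beyond it, since the remaining message may be translated from a later ATG. Your strain has verifiably lost both the coding sequence and the transcript, so its glow is background.

Stain both strains from both media together and collect unsaturated images at identical settings. For each medium, subtract the deletion strain's mean from the wild-type mean. Divide the corrected glycerol value by the corrected glucose value, and repeat with independent cultures.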